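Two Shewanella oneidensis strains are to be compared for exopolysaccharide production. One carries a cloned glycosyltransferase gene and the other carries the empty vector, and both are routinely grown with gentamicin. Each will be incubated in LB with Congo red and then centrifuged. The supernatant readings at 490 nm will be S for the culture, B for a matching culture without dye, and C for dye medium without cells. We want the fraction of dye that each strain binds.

Most people would keep gentamicin in every tube and trust C to correct for it. However, gentamicin can precipitate Congo red. In absorbance units, let T be total dye, X bound dye, and P and Q the dye precipitated with and without cells. Then S − B = T − X − P and C = T − Q, giving

1 − (S − B)/C = (X + P − Q)/(T − Q).

Even equal precipitation distorts the denominator, and cells may make P and Q unequal. Recovering X/T reliably requires both to vanish. Therefore, select only in the overnights, resuspend in antibiotic-free LB, and omit gentamicin from every tube containing dye.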